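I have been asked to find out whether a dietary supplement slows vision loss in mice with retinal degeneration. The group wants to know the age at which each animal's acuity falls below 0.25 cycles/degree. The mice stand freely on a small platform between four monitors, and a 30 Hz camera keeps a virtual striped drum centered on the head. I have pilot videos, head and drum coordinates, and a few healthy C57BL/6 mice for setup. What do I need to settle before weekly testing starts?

Ordinarily I would make the drum follow as quickly as tracker noise permits, but that can frighten the mouse. Moving the drum expands the stripes on one side, much like an approaching object. The mouse jerks, the drum follows, and the mouse jerks again. If those bouts displace stripe following, acuity could read low and I would date the vision loss too early.

So I need to slow the drum on purpose. I will set its center to the mean of the last N head positions, filling the buffer with the first valid position. I will start at N = 20, about 0.7 seconds. Stripe rotation and the head angles used for scoring bypass this average. A One Euro filter or dead zone would let the sudden jumps through, so neither will do.

The essential job is tuning on live mice, since my pilot videos cannot react. I will log head and center positions, look for jerks that follow a shift and cause another, and lengthen the window until those bouts disappear. The evidence for the loop is only qualitative and its effect on acuity is unknown, so I trust this check more than my starting number. The window then stays fixed for both diets at every age.

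Can I afford the lag? Spatial frequency is off by up to roughly the head-to-center offset divided by screen distance. For 10 mm at 250 mm, that is 4%, and it vanishes when the mouse settles. A 5 cm platform will limit excursions.

Finally, I will score the fraction of frames with head velocity within 9°/s of the 12°/s stimulus, subtracting the score of stationary-grating trials against the same velocity trace. Acuity is the half-maximum of a logistic fitted to the falling side of the spatial frequency curve. My healthy mice should peak near 0.2 cycles/degree and reach threshold near 0.4. Any change in software, frame rate or latency means checking for agitation again.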